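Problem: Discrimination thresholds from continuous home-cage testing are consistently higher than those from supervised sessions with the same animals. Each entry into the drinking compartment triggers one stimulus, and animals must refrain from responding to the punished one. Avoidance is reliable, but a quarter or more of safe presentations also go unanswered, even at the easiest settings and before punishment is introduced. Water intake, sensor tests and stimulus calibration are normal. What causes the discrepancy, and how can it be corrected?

The likeliest cause is that many entries are not attempts to drink. Animals in a home cage also dart in and out, explore or shelter, whereas supervised sessions sample them when they are motivated. Unanswered safe trials before any punishment, at easy settings and with normal intake, point to this rather than fear or poor perception. Because withholding is scored as detecting the warning, these visits count as false alarms on safe trials and as successful avoidance on punished ones. That compresses the psychometric function, lowers d′ and raises any threshold defined by a fixed performance criterion.

To confirm it, plot safe-visit durations with and without responses, preferably from before punishment began. Look for a sharp peak of brief, unanswered visits. Before recalculating d′, choose a cutoff covering that peak, below which almost no visits contain responses. Exclude all shorter visits regardless of stimulus or response, keeping longer unanswered ones. This should mainly reduce false alarms, so distrust it if hits collapse. Some quick exits are real avoidance, so compare the fractions excluded for each stimulus, check neighbouring cutoffs and report thresholds with and without exclusion.

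You can also split existing trials by time since the last drink and by time of day. Safe responding should rise, and thresholds fall, when animals are most likely to be thirsty.

If there is no distinct brief peak, skip the cutoff and fit the probability of withholding with a lower asymptote estimated from each animal's safe trials. Take the threshold halfway between the asymptotes, and analyse the supervised data identically. This removes much of the bias, although it needs more trials for the same precision.

For future runs, you can instead make the animal request each trial. Require a nose-poke or spout contact held for about 300 to 500 ms, then present the stimulus and score withdrawal or a separate drinking response. Retrain with safe trials alone until at least 90% are answered. If omissions persist, shorten water access per trial or confine it to a few hours of the active phase, while monitoring intake and weight.

Finally, retest a few animals in both settings. Any remaining gap probably reflects distraction by cage mates or variable body position at stimulus onset, which the held poke also helps to standardise.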